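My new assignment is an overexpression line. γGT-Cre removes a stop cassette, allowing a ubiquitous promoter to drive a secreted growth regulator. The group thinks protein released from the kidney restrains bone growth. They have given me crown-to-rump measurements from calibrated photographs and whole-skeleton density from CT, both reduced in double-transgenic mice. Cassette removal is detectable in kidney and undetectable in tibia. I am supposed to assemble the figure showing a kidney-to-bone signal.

I first need to know where this protein is made. Once the cassette is gone, a cell and its descendants can keep expressing it without Cre. Since γGT-Cre can recombine in the spine with long bone testing negative, the tibia leaves open a source right beside the vertebral growth plates. That could change both measurements with no signal from the kidney.

I will dissect lumbosacral vertebrae, spinal cord and tail vertebrae from several animals and test each for cassette removal and transgene RNA. Kidney will be my positive control, and muscle will screen for germline recombination. Support for spinal activity is slim and floxed loci differ in sensitivity, so I cannot assume either answer.

Next I will review all the CT volumes for fused or wedge-shaped vertebrae, have pups checked for curly tails, and tally both by genotype. Tibial length and density get their own panel.

If the spine has recombined, I cannot assign the trunk and whole-skeleton differences to the kidney. Affected but unrecombined tibias, with raised circulating protein, would support a systemic signal. I would then test its source with an adult-induced tubule driver.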